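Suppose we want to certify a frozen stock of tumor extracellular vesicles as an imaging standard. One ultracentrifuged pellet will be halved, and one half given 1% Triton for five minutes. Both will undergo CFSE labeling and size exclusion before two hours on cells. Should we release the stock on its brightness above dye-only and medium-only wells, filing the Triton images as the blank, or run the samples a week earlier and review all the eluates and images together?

Differences between preparations need not concern us, since both halves share a pellet.

The weak point is naming something a blank because it has been mistreated. Instruments can often read what mistreatment leaves behind. Spiders kept for years in strong ethanol at room temperature still yield RNA sequences, probably because dehydration preserves enough fragments.

Here, protein-bearing particles could likewise remain, take up dye and pass through the column. Under the first option, we could certify as vesicles a signal that nothing has tied to them.

Take the second. Briefly Triton-treated material can light cells almost as strongly as untreated material, however low the other controls are. Surviving vesicles and protein aggregates could both make those puncta, and which predominates is unknown. Use the week to compare eluates by particle counting, fluorescence and electron microscopy, and dose equal volumes. If labeled particles and puncta persist, drop the word "blank" and describe the stock only as CFSE-labeled material.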